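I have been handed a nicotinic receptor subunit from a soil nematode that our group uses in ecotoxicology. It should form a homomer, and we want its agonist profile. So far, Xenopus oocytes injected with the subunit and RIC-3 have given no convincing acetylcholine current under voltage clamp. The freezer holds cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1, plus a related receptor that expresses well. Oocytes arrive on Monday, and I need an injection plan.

Above all, I must add the candidates to RIC-3 one at a time. A tube containing everything is tempting, but helpers that work separately can shrink or abolish the current together, so a blank would eliminate none of them. Even the supposed partners NRA-2 and NRA-4 get separate tubes.

My baseline will be receptor plus RIC-3, with the well-expressing relative as a positive control. Most oocytes will go to baseline plus NRA-2, baseline plus NRA-4, and baseline plus EMC-6. NRA-2 is the best bet, and the other four proteins can wait.

I will inject 12.5 ng of each cRNA in 50 nL and test 12 to 15 oocytes per group with 100 µM acetylcholine. Success may mean only a variable few tens of nanoamperes. I need to compare groups on the same day and continue through at least day three, since day two may show just half as much current.

Once a second batch confirms the winner, I can add further proteins individually, keeping a combination only if it beats the best single addition. If all the singles fail, I will try pairs. Extra helpers might disturb assembly or simply compete for translation, so I will match total RNA with an unrelated cRNA to separate those explanations.

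If the currents are still too small for concentration-response curves, I will swap in the relative's large intracellular loop, which may raise them severalfold, and screen again. I would then also build the reciprocal chimera and compare it with the well-expressing parent. A loop swap can shift EC50 values and Hill slopes about twofold and alter relative agonist responses, so that pharmacology would be approximate.

The evidence for this ranking of helpers is thin, especially for NRA-4, and my species may differ. Some combinations do help, so my own repeated comparisons will decide the final mix.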